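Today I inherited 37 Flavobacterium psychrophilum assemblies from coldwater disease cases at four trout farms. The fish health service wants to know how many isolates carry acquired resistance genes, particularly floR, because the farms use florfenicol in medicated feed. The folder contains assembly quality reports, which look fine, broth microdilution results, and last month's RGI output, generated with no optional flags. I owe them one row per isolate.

What would a blank in last month's output mean? It would tell me only that nothing passed CARD's bitscore cutoff. For floR, that bar can sit so high that a complete protein with 99% identity is rated Loose and never printed. I cannot count carriers from these files, so this is my plan.

1. I'll rerun all 37 using `rgi main` with `--include_loose`. This matters most, because no later filter can recover an unreported hit. Nudging with `--include_nudge` is no substitute, since its 95% identity rule also promotes fragments.
2. I'll judge protein homolog hits on identity and length, including Strict ones, which can be poor matches. I'll begin with identity of at least 80% and length of 80–120% of the reference, and verify that most of the reference aligns.
3. I expect on the order of a hundred Loose hits per genome, mostly distant. My thresholds aren't validated, so I'll rank hits by identity and see whether a gap supports them. I'll examine anything intermediate, and anything whose `Best_Hit_Bitscore` narrowly misses `Pass_Bitscore`.
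4. I'll put every assembly through ResFinder and retain inexact matches. An intact gene found by both programs counts as present. Where they differ, I'll align it to the reference myself.
5. I'll look for signs of acquisition, such as neighboring mobility genes or GC content far from this species' roughly 33%.
6. I'll set the calls beside the MICs, remembering that floR and resistance can each occur without the other. Unexplained resistance sends me to the annotation and accessory genes, with candidates reported separately. Mutations in gyrA need another analysis.

Empty cells will read "not detected", with software versions, database versions and thresholds attached. The evidence for such misses is thin and cutoffs can change, so I'll ask whether the service has a known variant carrier to use as a control.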